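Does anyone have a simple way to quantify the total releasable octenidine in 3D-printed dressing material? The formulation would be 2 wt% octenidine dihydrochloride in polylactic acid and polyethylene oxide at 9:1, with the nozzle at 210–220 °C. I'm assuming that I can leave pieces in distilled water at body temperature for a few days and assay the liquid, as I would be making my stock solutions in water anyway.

Your stocks will be fine in water, but your prints need a surfactant. After printing at those temperatures, that formulation lets virtually no octenidine into water. Give it three days in 2 wt% Tween 20 and close to the full load comes out. Distilled water would miss most of what you are trying to count.

Mix 20 g of Tween 20 into 980 g of water. Weigh your pieces, put each in 20 mL, and keep them shaking at 37 °C for 72 hours. Include matching pieces in water for comparison. Read at 280 nm, calibrating separately in each liquid and subtracting the signal from prints made without drug. Concentration times volume gives the mass released, to which you add anything removed during sampling. Divide by 2% of the piece's starting weight for the fraction.

Tween hasn't been established as a stand-in for a wound, and the same material releases just a tenth or less, roughly, in culture media. Since yours is a dressing, run a parallel set in simulated wound fluid and quote that result together with the Tween total.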